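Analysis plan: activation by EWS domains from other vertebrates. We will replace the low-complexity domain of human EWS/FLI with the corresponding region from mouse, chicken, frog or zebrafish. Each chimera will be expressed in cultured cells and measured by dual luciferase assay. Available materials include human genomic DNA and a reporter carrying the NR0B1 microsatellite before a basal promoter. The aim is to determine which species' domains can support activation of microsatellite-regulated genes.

Test every chimera on about 1.6 kb of native NR0B1 promoter alongside the same repeat in isolation, at comparable protein levels. An altered EWS domain can appear almost silent on the isolated repeat yet equal wild type on the native promoter, while activating only some endogenous targets. We will therefore score the reporters separately against the human fusion. Activity on just one will count as context-dependent, and only failure on both as inactive in these assays. Whether other species' domains show this discrepancy is unknown, so we will check representatives of each class by knockdown and rescue in Ewing sarcoma cells.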